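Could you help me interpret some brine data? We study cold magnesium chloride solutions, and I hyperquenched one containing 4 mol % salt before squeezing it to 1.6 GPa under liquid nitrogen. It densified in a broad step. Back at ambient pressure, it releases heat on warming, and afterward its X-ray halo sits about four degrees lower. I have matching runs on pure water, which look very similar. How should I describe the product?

Most people would overlay the water data and call the product low-density amorphous ice. That match is insufficient, because a salt-dominated glass also expands and releases heat when it simply becomes mobile enough to relax.

I would find out whether your dense glass has its own glass transition. Run several concentrations, including water and a strong brine. Try pressure-annealing to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. Heat each just past its exotherm without crystallizing it, hold near 128 K for 30 minutes, cool, and scan again.

Concentrate on the first heating. A distinct, lower transition there argues for polyamorphism even if the second heating shows a large step. If both heatings share one large transition like the strong brine's, describe continuous relaxation toward the ambient-pressure structure.

Before committing, seek agreement from diffraction at 2 K intervals. Coexisting halos support two states, while drift suggests relaxation but can also arise from salt-broadened overlap. Laboratories disagree, and these criteria come mainly from LiCl, so locate your salt's boundary yourself.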